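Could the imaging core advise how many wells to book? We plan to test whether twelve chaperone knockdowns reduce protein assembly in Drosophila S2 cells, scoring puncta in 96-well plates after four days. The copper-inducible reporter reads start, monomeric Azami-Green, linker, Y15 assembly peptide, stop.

Replication depends on your baseline signal, which relies on a small module working at a chain's tip and on its product being visible. Neither is automatic: peptides can be sensitive to position, and clusters can be too small to resolve. If your controls are already diffuse, every knockdown will look ineffective, however many wells you use.

Limited mammalian evidence suggests both risks. Y15 can assemble poorly at the extreme C-terminus, for no known reason, and tagged monomeric Azami-Green stays diffuse even when clustered, probably because puncta need the cargo to oligomerize.

Since fly cells may differ, book one pilot plate. Switch to superfolder GFP, which dimerizes weakly, and compare Y15–linker–GFP, GFP–linker–Y15–HA and GFP–linker–Y15 at matched expression. Count puncta, and look for anisotropy below that of untagged GFP. Then calculate replicates from the well-to-well variation of a layout that works, preferring the one with Y15 first.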